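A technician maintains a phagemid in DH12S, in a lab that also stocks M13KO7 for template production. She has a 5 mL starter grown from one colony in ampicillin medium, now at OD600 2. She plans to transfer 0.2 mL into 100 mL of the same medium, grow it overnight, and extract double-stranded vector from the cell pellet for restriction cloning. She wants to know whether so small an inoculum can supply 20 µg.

The answer follows from asking which cells contribute DNA, because yield equals the number of contributing cells multiplied by the amount recovered from each.

When DH12S is infected with M13KO7 to secrete single-stranded DNA, the relevant count is the number initially infected. Infection near OD600 0.6 therefore gives several times more than infection at 0.05–0.1, extra helper adds nothing, and subsequent dilution can eliminate the yield. That behavior varies among labs, so anyone making particles should check it by running particle DNA from different infection densities, with and without dilution, on a gel.

Here, the product is double-stranded vector inside uninfected cells. The phagemid replicates from its plasmid origin, daughters inherit it, and ampicillin selects for it. The relevant count is therefore the number of cells at harvest:

N ≈ final OD600 × 8 × 10⁸ × volume in mL.

A base pair weighs about 1.1 × 10⁻¹⁵ µg. For a vector of L base pairs at c copies per cell, it follows that:

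DNA in µg ≈ N × c × L × 1.1 × 10⁻¹⁵.

Assuming a final OD600 of 3, she will have 2.4 × 10¹¹ cells. A 4,000 base pair vector at 100 copies per cell would then supply roughly 100 µg before purification losses. Inoculum size does not appear in the expression. A 500-fold dilution simply costs about nine doublings, which fit easily into a night.

She should proceed as planned.

1. Transfer 0.2 mL of starter into 100 mL of ampicillin medium.
2. Shake at 37 °C for 12–16 hours.
3. Pellet the cells and perform an ordinary plasmid midiprep within the kit's biomass limit.
4. Measure the DNA concentration and confirm the vector with a diagnostic digest.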